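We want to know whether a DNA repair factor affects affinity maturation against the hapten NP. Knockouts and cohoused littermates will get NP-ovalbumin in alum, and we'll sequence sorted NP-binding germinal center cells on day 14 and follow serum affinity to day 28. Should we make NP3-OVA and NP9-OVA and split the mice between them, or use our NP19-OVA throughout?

Genetic background is the usual concern, but your littermate controls cover it.

A single powerful stimulus also gives me pause, since it can hold a readout at its maximum in both genotypes. At about 17 or more NP per OVA, NP binders so outnumber OVA binders that altered competition between them can be missed. That matters when the measurement is the balance between specificities.

You are measuring how affinity improves within the NP response. Outnumbering OVA binders doesn't give those cells their affinity-raising mutations, which they must still acquire and be selected for. Dense conjugates remain suitable for studying that process.

Use NP19-OVA throughout and keep your groups whole. Give both genotypes the same batch, 100 µg mixed 1:1 with alum, and compare mutations and serum affinity on your planned days.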